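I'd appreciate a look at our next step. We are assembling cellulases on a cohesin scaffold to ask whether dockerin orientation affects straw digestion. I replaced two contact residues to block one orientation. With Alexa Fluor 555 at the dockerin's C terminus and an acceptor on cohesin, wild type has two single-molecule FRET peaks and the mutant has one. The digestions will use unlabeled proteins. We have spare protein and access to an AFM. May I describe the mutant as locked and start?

Please hold off on "locked." Your terminal dye could be destabilizing the same orientation you targeted, even though wild type keeps both peaks. That orientation might still be the commoner one in your digestions.

1. Make the priority a side-by-side AFM comparison of labeled and unlabeled mutant. Add both versions of wild type, but don't substitute them for the mutant, since dye and mutation may interact.
2. Tether at defined sites, require a marker domain to unfold on each side, and sort complete traces. Trust the classes if their proportions are independent of speed and an opposing mutation shifts them the other way.
3. Express the targeted fraction f as f/(1−f). The labeled-to-unlabeled ratio of these odds measures the dye's influence. The mutant-to-wild-type ratio, both unlabeled, measures what your substitutions achieved.
4. Try longer contact times, because brief touches may not represent scaffolds incubated for hours.
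5. Cross-check by moving the dye away from both interfaces and the substitutions.

Interpret the digestions using the unlabeled mutant's fraction. If it is close to wild type's, unchanged digestion would say little about orientation, and you should strengthen the block first.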